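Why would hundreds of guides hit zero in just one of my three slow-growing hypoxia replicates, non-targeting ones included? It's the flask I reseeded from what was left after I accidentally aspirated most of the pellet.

Almost certainly, the aspiration created a bottleneck. The remaining cells were a small random sample of the library, so some guides were lost outright, including non-targeting ones that selection shouldn't remove. Regrowth restores cell numbers but can't bring those guides back.

Two quick checks should confirm it:

- Plot that flask's counts against the starting sample. The zeros should be concentrated among initially rare guides, with wider non-targeting scatter than in the other flasks.
- Compare mapped reads and genomic DNA input across replicates. Too little of either also produces zeros, and slow hypoxic cultures can yield little DNA. If either was low, resequence or repeat the PCR with more DNA, respectively. If both were normal, the loss happened in culture and neither will help.

I'd exclude that replicate, record why, and analyze the other two, provided they agree and essential genes deplete. Don't try rescuing it with pseudocounts or by filtering zeros, because the surviving guides are distorted too. If you need a third, restart from banked library cells with a matched normoxic control.

Next time, pipette the supernatant into a spare tube and keep it until you've counted the cells. Carry at least 500 cells per guide, and freeze a backup at that coverage at each split, so an accident costs you only a passage or two.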